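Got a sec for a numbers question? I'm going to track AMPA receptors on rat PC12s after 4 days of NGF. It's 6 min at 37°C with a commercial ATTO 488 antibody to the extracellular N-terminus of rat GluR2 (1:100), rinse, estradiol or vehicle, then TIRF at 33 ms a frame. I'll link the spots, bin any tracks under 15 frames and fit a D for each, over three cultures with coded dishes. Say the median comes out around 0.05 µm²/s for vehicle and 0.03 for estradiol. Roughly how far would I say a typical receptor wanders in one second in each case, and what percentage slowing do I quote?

You'd say roughly 0.45 µm in one second for vehicle and 0.35 µm for estradiol, and you'd quote a 40% reduction in the median diffusion coefficient.

For diffusion in a membrane, the mean squared displacement is 4Dt. Vehicle gives 4 × 0.05 × 1 = 0.20 µm², whose square root is 0.45 µm. Estradiol gives 0.12 µm², whose square root is 0.35 µm. Those are root-mean-square distances from the starting point, and the zigzag path itself is much longer. They assume roughly free diffusion over that second, so call them estimates from D.

The slowing is (0.05 − 0.03)/0.05, or 40%. Distance goes as the square root of D, so it falls by only about 23%. Both figures describe the same effect, but the change in D is the usual one to report, and you should name it explicitly.

The one thing I wondered about was whether dropping tracks under 15 frames would skew the comparison, since fast spots are more easily lost. That cutoff is about half a second, though, and your typical steps are only about 80 nm per frame for vehicle and 60 nm for estradiol. Both are well within the width of a spot and easy to link at single-molecule density. Track length should mostly be set by bleaching, with the same dye and illumination in both groups, so I wouldn't adjust anything for it.

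For the write-up, you could say: "Estradiol reduced the median GluR2 diffusion coefficient by about 40%, from 0.05 to 0.03 µm²/s, corresponding to estimated root-mean-square displacements of 0.45 and 0.35 µm in one second." Put the paired medians from your three cultures alongside it so people can see the spread.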